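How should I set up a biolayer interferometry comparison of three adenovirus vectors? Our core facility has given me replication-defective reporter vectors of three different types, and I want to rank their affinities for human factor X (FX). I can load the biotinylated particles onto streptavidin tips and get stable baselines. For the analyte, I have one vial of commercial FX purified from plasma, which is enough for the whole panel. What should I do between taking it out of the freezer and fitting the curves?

Most people would thaw the vial and make one dilution series, trusting a common stock to keep things fair. However, plasma-derived FX can carry traces of the protease factor Xa, which disturbs measurements with some adenovirus types while sparing others. Your ranking could be repeatable and wrong. Gels can miss these traces, and size exclusion removes them poorly.

This is a practical observation from surface plasmon resonance, with the error's size and direction unknown. Capsid cleavage is a possible cause, and your tips expose particles to the same contaminant. Treat the FX for all three vectors.

1. **Add GGACK to the thawed FX at 125 µM final and leave it on ice for 30 minutes.** This covalent inhibitor blocks Xa's active site, leaving the Gla domain of FX free to bind hexon.
2. Dialyze FX and vectors separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, to clear free inhibitor and match buffers.
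3. Quantify the recovered FX. An A280 of 1.16 over 1 cm represents about 1 mg/mL, or 17 µM.
4. Make assay buffer from fresh dialysis buffer plus 0.1% BSA and 0.05% polysorbate 20.
5. Prepare at least four FX concentrations bracketing a pilot KD, with one duplicated.
6. Load tips lightly and record association and dissociation with shaking, extending one dissociation for tight binders.
7. Regenerate for two minutes in assay buffer with 3 mM EDTA replacing calcium and magnesium, then re-equilibrate for one minute.
8. Subtract reference tips and blanks, fit globally to a 1:1 model, and report KD = koff/kon only where curves fit.

Verify inactivation with a chromogenic Xa substrate. To learn whether your panel is affected, compare inhibited and mock-treated FX on freshly loaded tips, since any cleavage would be permanent.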